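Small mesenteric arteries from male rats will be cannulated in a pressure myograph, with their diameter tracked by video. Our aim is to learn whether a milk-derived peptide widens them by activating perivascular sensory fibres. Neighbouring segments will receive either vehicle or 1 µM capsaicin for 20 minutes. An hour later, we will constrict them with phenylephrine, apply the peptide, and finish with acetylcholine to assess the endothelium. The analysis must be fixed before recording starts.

A quick reading would credit nerves with all the dilation that capsaicin removes, including any due to endothelial nitric oxide (NO). Capsaicin liberates calcitonin gene-related peptide (CGRP), which can almost stop stimulated NO synthesis within an hour. Acetylcholine still works through replacement prostanoids and continuing hyperpolarization. Waiting longer may not help, because NO synthase expression later declines. This evidence comes from one laboratory's perfused rat mesenteries, so we will check our segments directly, with time-matched vehicle controls throughout.

1. We will measure NO-dependent dilation before capsaicin and at the peptide's scheduled time, using companion segments because potassium stimulates nerves. They will receive 10 µM indomethacin for 15 minutes and continuously thereafter, then 70 mM KCl in place of equimolar sodium, then 100 nM acetylcholine for one minute. Indomethacin is essential, since KCl leaves prostanoids active.

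2. We will apply the NO donor SNAP at 300 nM for two minutes. Normal donor dilation with weakened acetylcholine dilation will be reported as an endothelial effect of treatment, and those segments will be retained.

3. We will test the peptide on phenylephrine tone, with and without 100 µM nitro-L-arginine applied for at least 45 minutes. Indomethacin will be included, because prolonged blockade also recruits prostanoids.

4. Our primary outcome will be vehicle minus capsaicin percentage dilation, with both inhibitors present and tone matched. Percentage dilation is 100 times the diameter regained divided by the diameter lost during constriction. A persisting difference supports nerve involvement. Its disappearance fits either NO loss or nerves acting in series with NO.

5. We will seek corroboration by testing the peptide with the antagonist CGRP(8–37), at 300 nM, in segments never exposed to capsaicin.

If these controls cannot be completed, we will describe any lost response as "capsaicin-sensitive" and name both sensory nerves and endothelial NO as possible mediators.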